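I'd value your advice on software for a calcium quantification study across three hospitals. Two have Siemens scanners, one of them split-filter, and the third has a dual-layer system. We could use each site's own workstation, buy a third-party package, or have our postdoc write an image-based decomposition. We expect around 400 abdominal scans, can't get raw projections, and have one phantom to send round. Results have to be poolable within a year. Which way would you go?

I'd have your postdoc write one image-based decomposition, calibrated separately for each scanner, because the vendors' calcium outputs aren't directly poolable.

- Confirm now that each site can export low and high energy images or monoenergetic pairs, say 50 and 100 keV, and archive the dual-layer spectral base images.
- Fix the protocols, using unenhanced scans because iodine mimics calcium, 3 mm slices and soft quantitative kernels.
- Send the phantom round at the start and end, with fat rings to measure calcium's dual-energy ratio at each size, since it can rise with size on one system and fall on another. Expect split-filter to be noisiest, and include scanner in your model.

If it isn't validated by month three, fall back on the workstations with phantom cross-calibration. In Siemens LiverVNC, use size-matched ratios with the iodine beam-hardening correction off, as it can bias abdominal calcium values and make split-filter results unstable. A package is better if your postdoc may leave, but have it demonstrated on data from all three scanners before paying.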